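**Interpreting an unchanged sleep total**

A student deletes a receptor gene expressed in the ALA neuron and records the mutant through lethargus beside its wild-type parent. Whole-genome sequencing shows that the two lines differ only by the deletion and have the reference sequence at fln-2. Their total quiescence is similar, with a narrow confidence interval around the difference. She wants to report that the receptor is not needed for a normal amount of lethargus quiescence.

Sleep totals arise from an animal's entire genotype, so a comparison isolates one gene only when the backgrounds match. The stock-center ceh-17(np1) strain fails that condition. It carries fln-2(ot611), and this or another variant conceals a quiescence deficit until the strain is outcrossed. Such a stock calls for genotyping, backcrossing and a test of whether longer motion bouts are followed by longer sleep, a relationship impaired in ceh-17 mutants of either background.

Here, sequencing has established that ot611 is absent and that only the deletion separates the lines. Outcrossing has nothing to remove, and the ordinary comparison is valid.

The student should calculate each worm's total by multiplying its quiescent frames during lethargus by the frame interval. She should then report the difference between strain means with its confidence interval, treating animals as the replicates. Provided that the interval excludes a biologically meaningful loss, her conclusion stands: under these conditions, the receptor is not needed for a normal amount of lethargus quiescence.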